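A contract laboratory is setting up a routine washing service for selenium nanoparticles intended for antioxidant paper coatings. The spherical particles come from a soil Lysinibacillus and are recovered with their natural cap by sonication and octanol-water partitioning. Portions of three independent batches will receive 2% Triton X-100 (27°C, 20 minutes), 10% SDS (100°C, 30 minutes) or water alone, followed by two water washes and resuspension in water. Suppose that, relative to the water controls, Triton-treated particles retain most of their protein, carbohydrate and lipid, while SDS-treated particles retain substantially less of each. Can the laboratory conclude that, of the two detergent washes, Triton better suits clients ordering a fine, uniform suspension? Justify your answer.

The measurements tell me how much protein, carbohydrate and lipid stays with the recovered material after washing. The clients want small, evenly sized particles that remain dispersed, so I need to know whether high retention could also occur in a poor suspension.

There is a plausible link in Triton's favour. A biological cap can keep selenium particles apart through charge and steric repulsion, and stripping it can allow aggregation. Heating to 100°C could also promote growth or crystallisation of amorphous selenium. That confounds temperature with detergent, but it doesn't trouble me here, because the laboratory is choosing between complete procedures. Three independent batches with water controls also make a batch accident an unlikely explanation.

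However, I would get the same high readings from individually capped spheres and from clumps held together by shared organic matrix. Cell fragments that survived partitioning and were recovered with the particles would count too. A mild nonionic wash could leave either in place, and two water washes would not necessarily remove them. Resemblance to the water control doesn't settle this, since nobody has shown that the control is finely dispersed.

The low SDS readings are just as ambiguous. They could come from stripped particles that have aggregated, or from particles freed of the material that glued them together. Their remaining cap, perhaps with some adsorbed dodecyl sulfate, might provide enough charge to keep them apart, though laboratories disagree on whether SDS-washed particles stay the same size or grow. The stated chemistry is thus compatible with opposite rankings of suspension quality.

I don't think the laboratory can conclude that Triton suits these clients better, and doing so carries a real risk of selling the coarser product. It should choose after comparing size distributions in the final water suspensions from all three treatments and batches, using dynamic light scattering on unfiltered samples and repeating the measurement after a realistic storage period.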